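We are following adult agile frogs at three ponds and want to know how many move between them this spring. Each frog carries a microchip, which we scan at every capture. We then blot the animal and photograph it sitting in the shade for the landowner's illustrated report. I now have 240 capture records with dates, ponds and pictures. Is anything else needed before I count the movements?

You can count them now. Shine, skin shadows and folded legs cause trouble when software must recognise a frog from its markings, and that is when it pays to photograph it underwater with the legs held back. Your identities come from microchips, so the pictures cannot affect them. Sort the records by chip number and date, check for transcription errors, and count the individuals recorded at more than one pond. Report that alongside the number caught at least twice. Your sitting portraits will serve the report well.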